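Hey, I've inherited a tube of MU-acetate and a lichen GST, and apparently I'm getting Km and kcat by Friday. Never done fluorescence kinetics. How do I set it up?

Use a black plate with 200 µl per well of 50 mM phosphate pH 7 and 1 mM fresh GSH, reading at 360 nm excitation and 450 nm emission. Set the gain with 0 to 20 µM 4-methylumbelliferone standards in that buffer, which also convert fluorescence to concentration.

First try 10 nM to 2 µM enzyme with 100 µM MU-acetate, and pick an amount that gives a straight line for five minutes with under 10% conversion. Also try 2 µM enzyme without GSH for an hour, with its own blank, since some fungal class A GSTs cleave this ester slowly and GSH suppresses them. If only that works, run the kinetics without GSH and check a mock purification for host esterase.

Then run eight twofold substrate dilutions from 500 µM in triplicate, keeping DMSO at 2% and adding substrate last. Subtract enzyme-free blanks at every concentration, because GSH cleaves the ester itself.

Fit initial rates to Michaelis-Menten and divide Vmax by subunit concentration for kcat. Both constants are apparent values at that GSH concentration. If there's no plateau, report only kcat/Km.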